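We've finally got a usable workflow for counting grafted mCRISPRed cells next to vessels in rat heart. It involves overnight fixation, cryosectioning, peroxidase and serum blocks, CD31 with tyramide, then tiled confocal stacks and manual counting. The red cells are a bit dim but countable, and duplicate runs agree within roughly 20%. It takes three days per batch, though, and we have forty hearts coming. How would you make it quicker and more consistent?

I'd drop the tyramide and peroxidase block and detect CD31 with a far-red fluorescent antibody. CD31 is abundant enough that it rarely needs amplification, and peroxide is probably dimming your mCRISPRed. Even 0.3% for 15 minutes can remove a substantial part of its signal, and 3% most of it. Cells near the detection limit are then missed, which biases counts towards strong expressers and could explain some of that 20% variation.

Pilot this on adjacent sections from two or three hearts. Block for 30 minutes in 5% serum with 0.1% Triton, apply primary overnight at 4°C, then a cross-adsorbed Alexa Fluor 647 secondary at about 1:500 for an hour with DAPI. Two hours of primary at room temperature, or a direct conjugate, may make it a same-day stain. Compare red cell brightness, counts and capillary coverage against your current method, and include a PBS-only section to show the undamaged reporter signal.

Some rat CD31 antibodies perform poorly after long fixation. If yours needs the tyramide, try another antibody or RECA-1. Far-red isolectin B4 is quicker still, although it also labels some macrophages. If you must keep both tyramide and the block, detect mCRISPRed with a validated antibody from a different host than your anti-CD31. If the reporter stays dim without peroxide, check that you are exciting near 460 nm and collecting around 580 to 630 nm.

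Keep fixation time and section thickness constant, and collect sections at fixed intervals through each graft from a random start. Stain in large batches with treatment groups mixed, one antibody lot and a reference section in every run. For imaging, find the graft on a quick overview, then take 20x stacks at roughly 2 micron steps over the graft alone, or systematically sampled fields if it is large.

Automating the counting will probably save the most labour. Use QuPath for single planes or a 3D tool for stacks to detect nuclei, classify red cells and measure distance to the nearest vessel. Define "next to" beforehand, validate against blinded manual counts, and set thresholds using ungrafted injured heart, since lipofuscin and macrophages can mimic dim red cells.

Settle the protocol before starting the forty, because improved detection will make old and new counts hard to pool.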